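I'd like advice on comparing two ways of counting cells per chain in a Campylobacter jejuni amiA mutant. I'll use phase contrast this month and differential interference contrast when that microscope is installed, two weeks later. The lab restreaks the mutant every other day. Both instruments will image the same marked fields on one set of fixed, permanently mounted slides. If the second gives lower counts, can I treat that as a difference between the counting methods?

Yes. Shorter chains at a later date are a concern when you sample the living mutant again, because its longest chains disappear with plate passage, as judged by eye from micrographs. Your two instruments will see the very same fixed cells, which neither grow nor undergo selection, so the restreaking has no bearing on the result. Run an ordinary paired comparison. Count each marked chain with both methods, plot each pair's difference against its mean, and report the average difference and limits of agreement as the disagreement between the methods.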